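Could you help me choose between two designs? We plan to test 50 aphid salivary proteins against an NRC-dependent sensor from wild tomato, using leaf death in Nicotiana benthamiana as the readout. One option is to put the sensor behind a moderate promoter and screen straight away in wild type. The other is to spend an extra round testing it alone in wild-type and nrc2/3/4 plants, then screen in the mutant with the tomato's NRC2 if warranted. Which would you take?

A dead patch in this assay arises when the sensor activates NRC helpers, which then kill the cells. It looks the same whether or not an effector started the process. The Solanum americanum sensors Rpi-amr5 and Rpc2 activate N. benthamiana's helpers unprompted, even under the SaNRC4a promoter, which is meant to moderate expression. That is a risk to check for your tomato sensor, so take the second option.

1. Infiltrate the sensor alone, with empty vector alongside, into both genotypes at several Agrobacterium densities.

2. Compare the leaves. If the sensor is quiet and functional in wild type, screen there. If death fades at low density, that dose may suffice as long as effector responses persist. If both genotypes die, replacing NRC2, NRC3 and NRC4 will not solve it. If only wild type dies, the resident helpers are implicated, and you should continue below.

3. Try NRC2 from your wild tomato first. Deliver it with the sensor into the mutant, without any aphid protein, and require healthy tissue. Coming from the same plant does not ensure this, as Rpi-amr5 kills with S. americanum NRC3.

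4. Confirm that the helper restores death in the mutant for a known sensor and effector pair that uses NRC2. A broken helper would also look quiet. If it fails either check, try another.

5. Co-deliver sensor, helper and one salivary protein per patch, keeping a patch of sensor plus helper on every leaf. Start from the conditions that work for Rpi-amr5 and Rpc2: a 35S-driven helper, OD600 0.2 and scoring at three days.

6. Repeat each hit with an unrelated sensor and the same helper. That patch should stay healthy.

Sensors differ in which helpers they can use, so blank patches remain inconclusive even after both helper checks. Keep those proteins on your list, and advance the ones that kill only with your sensor.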